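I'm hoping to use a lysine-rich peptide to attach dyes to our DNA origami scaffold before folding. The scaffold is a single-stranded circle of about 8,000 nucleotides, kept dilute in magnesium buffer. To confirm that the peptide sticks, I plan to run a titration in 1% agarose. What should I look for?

Check ahead of the bare scaffold as well as behind it. The HIV-1 protein NCp7 compacts similar M13 circles and accelerates them, and your peptide might too. Treat half of each sample, bare scaffold included, with SDS and proteinase K. Faster migration that reverses counts as binding, with light scattering needed to establish compaction. If it persists, investigate breakdown or lasting refolding. Score purely slower bands as usual, and follow an unchanged band with a different binding assay. If you get only smears or well signal, dilute peptide and scaffold together and rerun.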